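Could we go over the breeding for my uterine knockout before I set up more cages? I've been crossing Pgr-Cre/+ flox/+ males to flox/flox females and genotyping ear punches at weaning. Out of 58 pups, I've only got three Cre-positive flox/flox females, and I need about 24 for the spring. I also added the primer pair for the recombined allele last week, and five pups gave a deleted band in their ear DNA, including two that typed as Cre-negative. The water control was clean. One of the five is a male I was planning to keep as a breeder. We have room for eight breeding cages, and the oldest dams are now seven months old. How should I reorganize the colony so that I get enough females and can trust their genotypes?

Switch to Pgr-Cre/+ flox/flox sires and young Cre-negative flox/flox dams, which doubles your yield to one pup in four. Your current cross predicts about seven knockout females from 58, so three could be bad luck.

Check genotypes first. A deleted band in Cre-negative pups most likely means germline recombination in a sire or an earlier generation, and flox/deleted mice look like flox/flox in a two-allele assay. Tissue carryover is the other possibility, which a water control won't catch. Resample the five with clean tools, and type them, all parents and your three knockouts for Cre and the wild-type, floxed and deleted alleles. In Cre-positive pups, a faint band may just be local recombination in the ear.

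Replace that male unless he retests clean, and retire parents that carry or repeatedly transmit the deletion. Keep screening every pup, since a clean-eared sire can still recombine in his germline.

Set up eight trios with dams aged 8 to 12 weeks, phasing out the older ones. Aim for about 130 pups to cover chance and exclusions, which means two rounds of litters, starting about five months before you need adults. Keep Cre-negative sisters as controls.

If you have no clean Cre-positive flox/flox males, breed some from your current cross now and allow three extra months.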